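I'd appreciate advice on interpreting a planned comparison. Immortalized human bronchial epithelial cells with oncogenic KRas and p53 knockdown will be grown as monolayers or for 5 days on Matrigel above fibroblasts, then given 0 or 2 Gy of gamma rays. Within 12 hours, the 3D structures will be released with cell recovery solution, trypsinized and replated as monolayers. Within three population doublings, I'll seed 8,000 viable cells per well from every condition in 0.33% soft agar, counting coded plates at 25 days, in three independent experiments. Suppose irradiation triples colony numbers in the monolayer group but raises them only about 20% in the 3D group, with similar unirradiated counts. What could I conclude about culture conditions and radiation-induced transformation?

If the difference holds across your three experiments, you could conclude that cells irradiated in this 3D culture are much less susceptible to radiation-induced transformation, measured as anchorage-independent growth, than cells irradiated as monolayers.

Release from Matrigel could conceivably discard transformation-prone cells, but the unirradiated 3D cells undergo the same recovery and give as many colonies as the monolayer controls. That argues against any substantial general loss. To shrink a 200% increase to 20%, recovery would have to remove about nine tenths of the radiation-induced colony formers while sparing the spontaneous ones. Dissolving the matrix and replating the population in bulk offers no obvious way to do that, particularly within 12 hours of exposure.

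Seeding equal viable numbers, limiting expansion and counting coded plates all strengthen the comparison. Report each experiment's fold increase and test the interaction between dose and culture condition, using experiments as the replicates. The protection belongs to the culture system as a whole, including its matrix, fibroblasts and the growth state they produce.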